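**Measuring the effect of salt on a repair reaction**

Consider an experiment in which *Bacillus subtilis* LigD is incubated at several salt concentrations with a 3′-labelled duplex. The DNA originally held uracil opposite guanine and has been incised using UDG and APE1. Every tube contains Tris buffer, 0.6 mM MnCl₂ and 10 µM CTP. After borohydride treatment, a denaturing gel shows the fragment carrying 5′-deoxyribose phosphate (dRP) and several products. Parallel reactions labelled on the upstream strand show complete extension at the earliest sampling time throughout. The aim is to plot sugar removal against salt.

Low release by this LigD can be misleading when the gap beside the dRP stays open, as happens if metal or the templated nucleotide is withheld. These tubes supply manganese and CTP, which pairs with the exposed guanine, and the upstream strand is promptly extended at every salt concentration. The gap is thus filled, and the gel can be quantified in the normal way.

First express each band as a share of its lane. Subtract the full-length share of the matching no-enzyme lane from the full-length band, because DNA that escaped incision runs with sealed product. Then add the 5′-phosphate, adenylated and corrected ligated shares. All three belong in the total, since ligase purified in its adenylated form can carry the reaction onward without ATP. Confirm that the sealed material survives alkali, which excludes ligation onto a retained sugar.

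Divide this total by itself plus the remaining dRP share, and correct for spontaneous loss at the same salt concentration. Plot the resulting fractions against salt. A decline can be reported as reduced dRP removal over the chosen incubation.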